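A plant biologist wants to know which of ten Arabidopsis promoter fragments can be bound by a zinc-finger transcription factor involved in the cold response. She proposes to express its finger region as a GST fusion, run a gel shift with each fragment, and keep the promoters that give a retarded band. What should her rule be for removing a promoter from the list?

A band reflects binding by the particular preparation tested. Rejecting a promoter therefore assumes that the fingers detect everything the whole factor would. For Drosophila CTCF, that assumption is false: its GST-fused fingers shift some Bithorax sites but miss others that equal masses of full-length protein bind. Her factor may or may not behave similarly, and one successful control cannot tell her. Testing the intact factor can. She should screen with full-length protein, including a known site, GST alone and unrelated DNA, and remove only promoters that remain unshifted when those controls work.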